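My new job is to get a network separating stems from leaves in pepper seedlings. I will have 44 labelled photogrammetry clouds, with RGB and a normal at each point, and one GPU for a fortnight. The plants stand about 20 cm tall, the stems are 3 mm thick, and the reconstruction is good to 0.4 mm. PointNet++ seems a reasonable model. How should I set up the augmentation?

What strikes me is how few examples there are, and that each offers several routes to the right answer. When one route is simply recalling the layout of each example, a learner probably takes it, and keeps taking it until that layout becomes unreliable.

Here the layout is the coordinates, and the other routes are colour and normals. My instinct would be to jitter by 0.4 mm and certainly stay under the stem's thickness. But even 3 mm is just 1.5% of height. I could leave the overfitting intact, miss stems on new seedlings, and cross jitter off as useless.

In young tomato, sensor-sized jitter does next to nothing, whereas 4-11% of height can bring around 15 points of stem F1 despite obliterating organ shapes. For pepper that is only a suspicion, so I need a search wide enough to settle it.

I'll scale to unit height and fix the normals before adding any noise. Each training load gets new, unclipped Gaussian noise on the coordinates only, at σ = 0, 0.02, 0.04, 0.08 or 0.12, with three seeds apiece. Evaluation clouds stay clean. However awful the previews look, I'll judge by validation stem F1, extend upwards if it keeps improving, and confirm a value from the plateau on plants I have kept aside.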